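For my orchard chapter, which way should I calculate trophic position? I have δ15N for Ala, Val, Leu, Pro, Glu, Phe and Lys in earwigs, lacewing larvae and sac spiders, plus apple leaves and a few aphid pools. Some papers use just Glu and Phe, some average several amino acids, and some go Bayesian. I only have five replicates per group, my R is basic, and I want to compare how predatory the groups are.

I'd use Glu and Phe, calculated for each individual, with your apple leaves setting the baseline and a separate term for the spiders. It is well tested in insects and works in a spreadsheet.

For the insects, TP = 1 + (Glu − Phe − β) / 7.6, where β is the mean Glu minus Phe in your leaves. The conventional value for C3 plants is −8.4‰, but plants vary widely, so calculate it with both. Watch the sign, because papers write it both ways.

For the sac spiders, use TP = 2 + (Glu − Phe − β − 1.9) / 7.6. Their own step appears to add only about 1.9‰, so the insect equation would put them about 0.75 too low and could reverse your ranking. That value is uncertain, so check their Glu minus Phe against the aphids'. A gap well below 7.6‰ supports the correction.

Run the aphids first. They should come out near 2. If they don't, their phloem diet or symbionts may be responsible, so also try them as the baseline: TP = 2 + (predator Glu minus Phe, less the aphid mean of that difference) / 7.6, adding 0.75 for spiders. Lacewing larvae give you a second check, as they should be near 3 or a little above.

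The other methods have their places:

- Averaging several amino acids helps when individual measurements are noisy. Use Ala, Val, Leu, Pro and Glu against Phe and Lys, with β and discrimination values matched to that set, since 7.6 applies only to Glu and Phe. It makes a good supplementary check for the insects if your Lys peaks are clean.
- A Bayesian model is worthwhile if you need full uncertainty on absolute positions or have several baselines. For ranking three groups of five, it adds little.

To compare groups, plot every point with means and 95% confidence intervals, then run TukeyHSD(aov(TP ~ group, data = d)). Five replicates will reliably detect only differences of about two standard deviations or more, so a nonsignificant result doesn't show that diets are the same. Earwigs may be the most variable, being omnivores.

Helpfully, changing a shared β alters neither the ranking nor the p values, provided the groups depend on similar plants. The spider term can alter both, so also try 0.5 and 3.3‰. Earwigs and spiders may also draw on the soil food web, where microbes add trophic steps, so a higher position needn't mean more pest consumption.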